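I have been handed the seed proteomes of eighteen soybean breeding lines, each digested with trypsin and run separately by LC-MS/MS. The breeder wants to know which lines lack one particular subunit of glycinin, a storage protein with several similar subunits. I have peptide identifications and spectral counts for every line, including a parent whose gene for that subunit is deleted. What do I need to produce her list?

Even the deletion parent may yield several "unique" peptides. Accepting two could overcall presence, while demanding zero might never call absence.

I'll keep peptides exclusive to this subunit and calculate each line's coverage of the residues they cover across all lines. Then I'll plot that against their mean count. Nearly complete, strong signal means present. Patchy traces, judged against the parent, mean probably absent. Anything else stays unresolved, and I'll confirm representative calls by sequencing.

Mixed tandem mass tag batches would defeat this coverage test. There I'd compare intensities against same-batch negatives and confirm independently.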